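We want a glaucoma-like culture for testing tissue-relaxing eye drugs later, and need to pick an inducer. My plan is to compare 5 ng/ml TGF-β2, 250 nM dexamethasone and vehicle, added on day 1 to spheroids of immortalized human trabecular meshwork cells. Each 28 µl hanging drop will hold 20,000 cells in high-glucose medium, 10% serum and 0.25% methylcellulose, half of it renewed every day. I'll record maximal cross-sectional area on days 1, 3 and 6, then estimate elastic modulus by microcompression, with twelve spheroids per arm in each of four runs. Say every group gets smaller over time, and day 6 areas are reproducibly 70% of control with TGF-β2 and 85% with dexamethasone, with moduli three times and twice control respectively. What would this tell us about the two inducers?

Both inducers produce a more compact, stiffer, glaucoma-like spheroid, and TGF-β2 is the stronger at these doses. I would choose it for testing relaxing drugs, keeping dexamethasone for questions about steroid-induced glaucoma.

Spheroids normally shrink as their cells pull together, so the informative result is the difference from vehicle. Assuming round spheroids, your areas correspond to roughly 60% of control volume with TGF-β2 and 80% with dexamethasone. Could that be cell loss? Some core death is possible with 20,000 cells, but all arms share the starting number and daily feeding, and neither dose is ordinarily toxic to trabecular meshwork cells. The treatments would have to cause substantial extra death while also doubling or tripling the modulus, which already accounts for size. Dying aggregates tend to lose tension and cohesion, whereas increased contractility and matrix deposition, familiar effects of both agents, explain both measurements.

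The two readouts give the same ranking across four runs, and the threefold stiffening with TGF-β2 offers the wider window for detecting relaxation.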